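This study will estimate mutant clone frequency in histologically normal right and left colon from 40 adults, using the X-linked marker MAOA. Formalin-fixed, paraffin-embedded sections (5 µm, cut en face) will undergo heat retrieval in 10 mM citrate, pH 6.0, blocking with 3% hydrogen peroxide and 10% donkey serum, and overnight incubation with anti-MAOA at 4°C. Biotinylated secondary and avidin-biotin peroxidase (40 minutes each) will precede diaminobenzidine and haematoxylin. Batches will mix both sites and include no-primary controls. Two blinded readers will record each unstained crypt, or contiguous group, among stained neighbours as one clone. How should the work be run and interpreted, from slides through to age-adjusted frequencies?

Let's begin with what makes a crypt negative. Men have one MAOA copy and women have essentially one active copy per crypt, so one hit can remove staining in either sex. X inactivation alone leaves no blank patches, because either normal allele makes protein.

Could the antibody simply fail to bind? To mimic a clone, failure must follow a crypt's outline while sparing neighbours that shared its fixation, retrieval and reagents. Bubbles and poor fixation generally cut across those boundaries, so we expect few false clones. A mutation destroying only the epitope would still mark a real clone.

Next we ask what else differs between right and left. Baseline MAOA or endogenous biotin might, and mixing batches wouldn't cancel that. However, we score complete loss against immediate neighbours, so normal staining would have to be very faint, or background nearly as strong as the signal. Both are unlikely, and the neighbours and no-primary controls would reveal them.

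We can therefore run the work as planned. We score well-stained, well-oriented areas, check candidates on an adjacent section, and count each contiguous patch once, recording its size separately. Because clones are rare, we need roughly tens of thousands of crypts per specimen where possible, and we retain specimens with zero clones. We then fit Poisson or negative binomial regression on age and site, with log crypts as an offset and a patient effect for paired samples. We report clones per 10,000 crypts at a common age and the right-to-left ratio, interpreted as frequencies of fixed MAOA-deficient clones.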